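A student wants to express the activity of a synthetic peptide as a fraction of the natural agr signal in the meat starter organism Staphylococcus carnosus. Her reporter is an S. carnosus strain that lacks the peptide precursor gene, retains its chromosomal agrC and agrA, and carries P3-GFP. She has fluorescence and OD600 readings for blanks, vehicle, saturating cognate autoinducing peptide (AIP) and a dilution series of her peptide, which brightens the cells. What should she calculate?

Total fluorescence is the medium's contribution plus cell density multiplied by brightness per cell. Subtracting blanks and dividing by OD600 therefore gives a quantity F proportional to brightness per cell.

Write F = B + aW, where B is the baseline, W is the increase produced by saturating cognate AIP, and a is relative activation. Vehicle has a = 0, so B = F_vehicle. Cognate AIP has a = 1, so W = F_cognate − F_vehicle. Hence:

a = (F_sample − F_vehicle)/(F_cognate − F_vehicle).

All three terms belong to the host in which they were measured. That matters when Bacillus subtilis carries another species' AgrC and AgrA. Basal AgrA activity can then make B about as large as W, and a native inhibitor can activate, with S. aureus AIP-III giving a near 0.7 on AgrC-I. Neither sign nor magnitude necessarily transfers.

Here, however, the S. carnosus proteins operate in S. carnosus, so a is already the quantity she wants. She should calculate it at each dose, fit a dose–response curve, and report her peptide as an activator with the fitted EC50 and plateau.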